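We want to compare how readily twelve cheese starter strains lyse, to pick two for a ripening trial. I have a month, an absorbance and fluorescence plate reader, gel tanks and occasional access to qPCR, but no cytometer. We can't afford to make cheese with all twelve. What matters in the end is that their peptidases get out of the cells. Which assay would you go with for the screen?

I would measure release of the intracellular peptidase PepX into the supernatant, using Gly-Pro-pNA at 405 nm. It is cheap, suits your reader and directly reports what you care about.

Grow the strains to early stationary phase, wash, and resuspend at an OD600 of about 1 in a cheese-like buffer, such as 50 mM sodium lactate or citrate, pH 5.2, with 4% NaCl. Hold at 30 °C for a quick ranking and 12 °C to mimic ripening, sampling on days 0, 1, 3, 7 and 14. Use three independent cultures, and include your cooking step, since heat can induce prophages.

Mix 50 µL of supernatant with 150 µL of 100 mM Tris, pH 7.5, containing 1 mM substrate, and read the rate at 30 to 37 °C. Assay a thoroughly disrupted starting sample too. Rank mainly on absolute activity released, using percentage release to distinguish good lysers from enzyme-rich strains. Incubate some cell-free lysate alongside, since enzyme decay can masquerade as poor lysis.

Switch to Gly-Pro-AMC if signals are weak, and add Lys-pNA for general aminopeptidases. Falling OD is a free cross-check, but I would skip qPCR and viability dyes, which don't show enzyme escape.

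Use the last week to test the best four in salted curd slurry, then choose two that also acidify milk well.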